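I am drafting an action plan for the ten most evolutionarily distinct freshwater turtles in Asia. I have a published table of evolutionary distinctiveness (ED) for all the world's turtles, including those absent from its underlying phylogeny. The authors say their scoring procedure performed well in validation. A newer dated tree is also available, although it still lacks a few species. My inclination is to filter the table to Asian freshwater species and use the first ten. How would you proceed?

Tables like yours are assembled in two stages. Species in the phylogeny get ED from its branches, and the remainder get scores imputed from relatives. The first kind can hold up despite gaps in sampling. The second depends on the rule used: genus or family means run around 40% high, and sharing existing ED runs between a third and a half low. A hybrid can look unbiased when known species are randomly removed, yet apparently overrate turtles that are really missing. Validation therefore does not make the two kinds interchangeable.

1. Separate the two kinds and find out which rule was used. Count imputed turtles above or near tenth place, and look well below it too.

2. Use the newer tree, if it is the best sampled, keeping all the world's turtles. Fix its molecular topology, constrain each absent species to its genus or family, and sample complete trees. PASTIS with MrBayes and a pure-birth prior will do this. Replacing guessed scores with sampled positions is the most important change.

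3. For each tree, compute ED = Σ(L/n) from root to tip, where L is a branch's length and n counts its descendant species.

4. Rank by median ED, then filter to Asian freshwater turtles. Note how often each reaches the top ten.

5. Plot old scores (y) against new (x), coloured by method, and calculate median log(old/new) by method and clade. Tree-derived points should lie near the 1:1 line. If they shift too, investigate dating and sampling. The turtle evidence is thin and labs disagree, so this is your check on the pattern.

If you cannot recalculate, rank only tree-derived scores and assess the other turtles individually. Separation from the closest living relative for longer than the cutoff ED supports a place. Report those lacking evidence either way as unresolved. Whichever route you take, review the taxonomy, because oversplitting depresses ED.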